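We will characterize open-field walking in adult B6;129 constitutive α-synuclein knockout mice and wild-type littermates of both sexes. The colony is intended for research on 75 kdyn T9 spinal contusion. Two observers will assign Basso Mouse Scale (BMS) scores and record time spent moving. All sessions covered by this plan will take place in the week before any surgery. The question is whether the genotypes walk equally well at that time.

We will use ordinary drug-free BMS scoring. Both observers will be blind to genotype, and each mouse will have the same length of session in the same arena. Left and right hindlimb scores will be averaged to give one value per animal.

Interpretation becomes harder in this line after a 75 kdyn T9 contusion. Injured knockouts step worse than controls even though more axons survive just above the lesion centre. Work at that stage needs histology alongside walking scores, and rescoring after the dopamine agonist SKF-81297 can reveal stepping ability that goes unused.

All of our observations precede surgery. The deficit follows injury, and intact knockouts score like controls, so there is no lost stepping for a drug to uncover. This holds whatever produces the later deficit.

We will tabulate scores by genotype and sex, giving medians, ranges and the number at the maximum of 9. Movement time will be summarized per mouse and compared between genotypes. These values will be reported directly as baseline walking performance.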